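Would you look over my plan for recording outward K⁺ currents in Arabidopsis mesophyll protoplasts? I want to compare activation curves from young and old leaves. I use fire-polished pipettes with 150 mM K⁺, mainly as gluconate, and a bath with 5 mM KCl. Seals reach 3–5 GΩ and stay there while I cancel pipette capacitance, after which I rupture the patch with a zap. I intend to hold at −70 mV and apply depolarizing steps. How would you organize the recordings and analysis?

Your holding potential is a sensible one. I would advise 0 mV if the protoplasts were entering whole-cell mode before a gigaseal formed, because negative holding in that state often leads to runaway inward current and loss of the cell. You have a stable seal of several gigohms before you rupture the patch, so follow the conventional procedure.

1. Set −70 mV once sealed, then break in. This keeps the outward rectifier largely closed and gives each pulse the same starting point.

2. Measure capacitance and series resistance, and compensate the latter. Remember that 1 nA through an uncompensated 10 MΩ causes a 10 mV error.

3. Give the pipette solution several minutes to exchange. Use the same delay for both leaf ages, so that rundown does not masquerade as an age effect.

4. Step from −70 to +90 mV in 20 mV increments, allowing enough time for a plateau, typically a second or two. Return to the hold until the current has fully deactivated.

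5. Subtract the instantaneous current, read just after the capacitive transient, from the plateau. Divide this time-dependent component by capacitance to obtain current density I.

6. Find the reversal potential, E_rev, by activating the channels and stepping back to a range of voltages. The tail currents should reverse at a more positive voltage when you raise bath K⁺.

7. Correct all voltages for the liquid junction potential, which is substantial with gluconate.

8. Calculate G = I/(V − E_rev), omitting points close to reversal. Fit each cell with G = G_max/(1 + exp[(V½ − V)/k]), where G_max is maximal conductance, V½ is the midpoint, and k is the slope factor. Extend the voltage range if the curve does not approach saturation.

Recheck access at the end, and apply the same rejection criteria to both groups. Collect cells from several independent preparations before comparing the fitted values.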